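Does it matter where a protein wears its tag?

Two proteins from a bacterial shell, CcmK3 and CcmK4, purify together convincingly when CcmK4 is tagged at its N-terminus and CcmK3 at its C-terminus, but poorly when both tags are C-terminal. Proteases probably clip one fusion, and there is a further, unexplained penalty for using matching ends.

In leaves, two partners carrying pieces of a fluorescent protein glow where they meet. Exchange the pieces, and one kind of organelle may go dark while another still shines, possibly because a delivery signal is covered. In each case, a single arrangement can pass off a tag's effect as biology.

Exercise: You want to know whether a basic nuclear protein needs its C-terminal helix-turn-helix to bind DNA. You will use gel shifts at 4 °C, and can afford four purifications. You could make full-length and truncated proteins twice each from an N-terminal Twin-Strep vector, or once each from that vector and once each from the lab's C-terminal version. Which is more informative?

Solution: The first design lets one placement speak for the native molecule, so any interference simply recurs. Weak binding would be as ambiguous as the poor co-purification or the dark organelle. The extra difficulty here is that a tag may spare full-length protein and hurt only the truncation, probably by covering a backup DNA contact. Despite identical tagging, you could wrongly conclude that the domain is required.

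Choose the second design, and compare the truncated-to-full-length ratio of dissociation constants between placements. Do so on 20, 40 and 60 bp duplexes, because a short probe can conceal a real contribution. Claim a requirement only if binding is lost in every condition. If the placements disagree, settle the matter with untagged proteins.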